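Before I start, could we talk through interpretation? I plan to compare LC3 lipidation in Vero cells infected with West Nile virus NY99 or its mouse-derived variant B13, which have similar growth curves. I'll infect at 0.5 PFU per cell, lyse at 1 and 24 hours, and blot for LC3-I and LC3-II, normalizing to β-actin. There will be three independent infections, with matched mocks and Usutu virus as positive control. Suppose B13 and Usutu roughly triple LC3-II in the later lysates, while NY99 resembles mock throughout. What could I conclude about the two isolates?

I first ask what an LC3 blot relies on. It was established in mammalian cells given fairly uniform stimuli such as starvation, and it needs enough cells responding together, with a stable loading control. Vero cells lipidate LC3 normally, and actin should hold up at 24 hours, before extensive cytopathic effect. Infection is less uniform, since 0.5 PFU per cell initially reaches roughly 40% of cells. Still, a tripling with B13 and Usutu would show that the assay sees through that dilution, and similar growth curves argue against NY99 simply infecting far fewer cells.

Next I wonder whether two time points could miss an NY99 response. It would have to rise and vanish between samples, or begin only after 24 hours. By then, however, the culture contains both well-established and newly infected cells, which would smear out a brief pulse, and a response tied to replication should persist while replication continues. A long delay is also hard to square with matching growth kinetics. I can't exclude a transient or very late change, but I think it an unlikely explanation, and it wouldn't erase the difference at 24 hours.

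Finally, LC3-II is both made and degraded, so its abundance doesn't measure flux. B13 could increase formation or slow clearance, and NY99 could in principle raise both equally. That limits the mechanism I can claim, while leaving the comparison intact.

I would conclude that the isolates really differ in their effect on LC3: B13, like Usutu, causes lipidated LC3 to accumulate by 24 hours, whereas NY99 causes no detectable accumulation under these conditions. Their similar growth suggests that this accumulation isn't needed for efficient replication in Vero cells. I would go ahead as planned, adding a short bafilomycin A1 treatment if I wanted to claim induction of autophagic flux, and comparing the genomes to find the responsible changes.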